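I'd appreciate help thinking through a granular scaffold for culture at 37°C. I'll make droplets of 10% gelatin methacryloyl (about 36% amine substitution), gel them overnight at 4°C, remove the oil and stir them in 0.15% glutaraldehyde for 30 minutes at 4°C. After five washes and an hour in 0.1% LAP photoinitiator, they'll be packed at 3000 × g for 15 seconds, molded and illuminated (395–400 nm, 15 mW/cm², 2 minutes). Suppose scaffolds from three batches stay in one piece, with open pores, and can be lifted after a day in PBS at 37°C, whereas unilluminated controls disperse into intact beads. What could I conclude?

The obvious reading is that the two crosslinking steps do separate jobs. Glutaraldehyde stabilizes each bead against melting, and illumination then joins neighboring beads into a porous scaffold.

What could undo that is the first step using up the chemistry, or the chain mobility, that the second needs. Glutaraldehyde reacts mainly with free amines, and at 36% substitution roughly two thirds of the original amines remain available to it. Photocrosslinking uses the methacryloyl double bonds, which should be largely untouched by a short, cold treatment with dilute glutaraldehyde. The fixed chains will be somewhat less mobile, and that could reduce bonding where beads touch. To change your conclusion, though, it would have to leave those contacts too weak to hold the structure together. Scaffolds from three batches that can be lifted after a day at 37°C show that enough bonding capacity remains.

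The unilluminated controls make the interpretation clear. Beads held only by physical gelation would melt at 37°C, so their survival shows that the glutaraldehyde treatment stabilized them. Their dispersal shows that packing, stickiness and any residual aldehyde groups are insufficient to hold them together. Because both groups had the same pretreatment, the cohesion is attributable to illumination, consistent with LAP initiating covalent bonds between methacryloyl groups across bead contacts. The open pores show that the beads also kept their shape well enough to preserve the spaces between them.

The straightforward reading therefore holds. You can make thermally stable microgels that remain photocrosslinkable, and assemble them with two minutes of light into a porous scaffold that withstands handling after at least a day in PBS at 37°C. The result is reproducible across your three batches and gives you a sound basis for moving on to cell culture trials with this formulation.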